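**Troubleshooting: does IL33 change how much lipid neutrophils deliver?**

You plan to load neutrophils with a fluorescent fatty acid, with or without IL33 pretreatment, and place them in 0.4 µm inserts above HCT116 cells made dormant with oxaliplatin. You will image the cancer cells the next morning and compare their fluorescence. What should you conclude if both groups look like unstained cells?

Do not yet conclude that transfer is absent, needs contact or is unaffected by IL33. Dormant colorectal cancer cells can become fluorescent in medium from labeled, lipid-laden neutrophils while showing nothing across a 0.4 µm insert. This mismatch is qualitative, is established only for this pairing in vitro, and has no confirmed cause.

**What to do**

1. Label and wash both neutrophil groups, saving each final wash.
2. Let equal numbers condition fresh medium for equal times. Pellet the cells gently and record their viability, because debris from dying neutrophils could pass for delivery.
3. Split each batch. Leave half unfiltered, which is the essential arm, and pass half through a 0.4 µm filter of the insert's membrane material.
4. Apply both halves to dormant cells at matched volumes and times.
5. In parallel, apply the final washes and cell-free medium containing only the probe, both filtered and unfiltered.
6. Run your original inserts and some with larger pores, checking that neutrophils have not crossed.

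**How to read it**

- If a wash labels the cancer cells, fix the carryover first. A clean wash still allows for dye leaking later.
- If filtration removes signal from probe-only medium, suspect adsorption or dye aggregates.
- If filtration removes no signal, examine dose and timing in the insert.
- If only neutrophil medium loses signal, the membrane retains something carrying the label. Large vesicles, droplets, debris and adsorbed lipid are all candidates.

Whatever the pattern, confirm transfer with an isotope-labeled fatty acid, since the bright wells could be the misleading ones. Cancer cell regrowth is no substitute, because reactivation may occur across an insert without detectable lipid transfer.

If the washes are clean, viability is comparable and the isotope confirms transfer, measure the IL33 effect in unfiltered medium. Otherwise, leave the IL33 question open until the failed check is resolved.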